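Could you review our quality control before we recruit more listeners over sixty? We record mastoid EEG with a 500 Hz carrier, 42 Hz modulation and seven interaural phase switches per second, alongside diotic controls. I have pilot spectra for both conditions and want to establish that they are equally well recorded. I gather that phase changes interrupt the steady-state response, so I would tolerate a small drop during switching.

Most people would start with a paired test at 42 Hz, expecting equality or a dip. Expect a modest rise instead. The suppression you describe follows isolated changes. Periodic switches evoke their own response, whose sixth harmonic falls at 42 Hz and may add enough to make the test significant in perfectly good recordings. Longer epochs cannot separate identical frequencies.

Before recruiting, raise the modulation to 84 Hz and retain seven switches per second. Little harmonic energy should remain that high, so the comparison becomes a safer guide to quality. Interleave your controls, and give them equally large phase jumps shared by both ears.

For the pilot, use epochs spanning complete switching cycles and take magnitudes only after complex averaging. Look along the harmonic series in each condition, particularly at 35 and 49 Hz. If the dichotic peaks there resemble the 42 Hz difference in size, estimate envelope encoding from diotic trials, and assess quality through rejection rates and noise between harmonics. Report overlap as a plausible explanation, because its contribution has not been directly tested.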